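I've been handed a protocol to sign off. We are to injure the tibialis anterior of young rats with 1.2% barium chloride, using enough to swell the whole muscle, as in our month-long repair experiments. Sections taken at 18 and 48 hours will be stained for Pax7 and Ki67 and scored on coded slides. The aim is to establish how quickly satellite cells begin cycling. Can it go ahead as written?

Scoring bias is the first thing people will ask about, but the coded slides cover that. What bothers me is that a heavy exposure, accepted for one timescale, is being carried over to another. A treatment can injure the cells that supply the readout, and their failure to act then looks like a finding.

I remember a protein fragment used to block axon regrowth in cultured neurons. It is fine for brief experiments, but reduces survival in long recordings, so dying cells get counted as blocked ones.

My vulnerable period would be the early one, before survivors can repopulate the tissue. If filling the muscle harms satellite cells, I'll find too few cycling and conclude that rats activate them slowly.

In mouse tibialis anterior, 50 µL causes massive loss by 18 hours and delays division relative to 10 µL, which itself removes about half. The difference later fades, making 10 µL the better early dose even though either supports repair. For rats this is only a suspicion, and those volumes won't transfer directly.

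I'll first compare our usual volume with one fifth of it and with uninjured muscle, counting Pax7-positive and cycling cells at both times and checking injury along the muscle. If the smaller volume preserves more cells and they cycle sooner, I'll adopt it.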